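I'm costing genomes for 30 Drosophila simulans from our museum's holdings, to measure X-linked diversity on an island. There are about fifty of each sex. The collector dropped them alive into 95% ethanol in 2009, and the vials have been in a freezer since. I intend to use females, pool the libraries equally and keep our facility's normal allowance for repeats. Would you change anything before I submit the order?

Go ahead and select the 30 females. They give you 60 X chromosomes at full depth, where males would give 30 at half depth.

I would hesitate if these were old pinned flies dried in air. In that material, survival of the DNA appears to count above body mass, so a 1 mg male can do well while females account for most poor libraries, possibly through longer decay before drying. That pattern is tentative and inconsistent across labs, so compare the sexes within a collection if you ever add pinned specimens. Yours went straight into strong ethanol, which removed the slow drying stage, and I see no reason to enlarge the reserve.

Let the ethanol evaporate, extract each fly by your routine protocol and pool equally. Look at insert length, mapped fraction and duplication in a small initial run, then rebalance any outliers. Spend the normal repeat allowance on whichever libraries miss your coverage target and still have unique molecules. Finally, confirm that the ratio of X to autosomal depth is near 1.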